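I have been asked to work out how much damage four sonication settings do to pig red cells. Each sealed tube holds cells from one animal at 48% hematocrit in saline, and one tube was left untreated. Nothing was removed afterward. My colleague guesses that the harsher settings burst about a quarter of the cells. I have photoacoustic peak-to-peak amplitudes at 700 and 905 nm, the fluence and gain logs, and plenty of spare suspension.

Every tube still holds all its hemoglobin, so my instinct is to expect equal signals. But in concentrated blood, near-infrared amplitude falls as cells burst, possibly because scattering falls. Apparent hemoglobin loses roughly 1% per percent lysed, so it follows the intact cells. That loss can be my readout, with the untreated tube as baseline.

I will normalize for fluence and gain, confirm that the geometry stayed fixed, and solve P = εHb·a + εHbO2·b at both wavelengths using tabulated extinction coefficients. With T = a + b, and T0 from the untreated tube, the lysed fraction is 1 − T/T0 and intact hematocrit is 48% × T/T0. Saturation, b/T, will reveal little because the shared loss mostly cancels.

The evidence for this relation is thin, and pig cells need their own calibration. I will mix spare suspension with its fully lysed, clarified counterpart to cover 0–30% lysis, then correct my estimates against that curve, since high values tend to overshoot. Replicates will set my detection limit, and an independent hemoglobin assay will show whether clarification removed pigment.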